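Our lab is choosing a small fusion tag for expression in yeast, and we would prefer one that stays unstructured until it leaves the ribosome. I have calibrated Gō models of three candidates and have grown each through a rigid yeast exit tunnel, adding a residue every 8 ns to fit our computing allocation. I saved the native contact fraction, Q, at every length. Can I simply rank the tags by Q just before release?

Check the growth rate before ranking them. Rapid addition can raise Q, apparently because residues enter faster than the chain diffuses out and become crowded. You could wrongly reject a tag that folds only after release.

Run each candidate at 8 and 80 ns per residue, with 30 to 50 independent trajectories per setting, and compare mean Q at every length. Keep slowing tenfold until successive profiles agree within uncertainty, then use the shorter interval of that pair. Evidence for this bias is limited, so let your own comparison set the threshold.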